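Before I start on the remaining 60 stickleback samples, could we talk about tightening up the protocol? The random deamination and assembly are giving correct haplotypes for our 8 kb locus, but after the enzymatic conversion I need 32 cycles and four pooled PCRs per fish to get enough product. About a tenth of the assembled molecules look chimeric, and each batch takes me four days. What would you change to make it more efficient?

I'd first try 5-methyl-dCTP in the post-conversion PCR, if it's only in your initial copying step. It can make long converted templates amplify much better, and still pairs with G, preserving your patterns. Start with 100 µM each of 5-methyl-dCTP and dCTP, and 200 µM of each other dNTP. The gain and best ratio are uncertain, so pilot it.

Also work on getting more intact template into one PCR and cutting cycles. Chimeras form mostly late, when unfinished strands prime on other molecules, so this should reduce both chimeras and labour.

Check that the starting DNA is mostly above 20 kb, skip vortexing, and elute post-conversion cleanups at 37°C for 10 to 15 minutes. Confirm that your polymerase is a long-range, uracil-tolerant one that accepts 5-methyl-dCTP. Allow about 8 minutes for extension, and try 65°C if it permits, since converted DNA is AT-rich.

On two fish you've already phased, compare your current input with three times as much, with and without 5-methyl-dCTP, at 24, 27 and 30 cycles. Take the fewest cycles that give enough for library preparation, and check haplotypes and chimera rates by sequencing. More founding molecules need more reads to assemble, so raise input only as far as your depth allows. A low-input library kit needing about 1 ng may remove the need for pooling by itself.

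Then run the 60 in plates, with multichannel bead cleanups, overnight PCR and one indexed sequencing pool. Include a known fish and a blank, and keep deamination timing consistent across wells.

If the pilot is no better after one round, keep your working protocol and filter out assemblies that join two other molecules' conversion patterns. Two overlapping 5 kb amplicons could rescue poor samples, provided the overlap contains heterozygous sites.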